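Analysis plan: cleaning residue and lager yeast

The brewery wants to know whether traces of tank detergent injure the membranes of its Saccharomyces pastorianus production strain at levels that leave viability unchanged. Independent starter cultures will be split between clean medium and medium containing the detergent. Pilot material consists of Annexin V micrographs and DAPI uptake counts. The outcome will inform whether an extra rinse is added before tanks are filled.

Budding yeast can expose phosphatidylserine at bud scars without any injury, so an Annexin V patch indicates damage only once its location is known. About half of actively growing cells bear scars. Subtracting a control cannot remove this background reliably, because detergent may alter the proportion of mothers or injure cells that are already positive. The pilot images show no scar marker and will not be scored.

**Preparation.** Paired cultures will be exposed for three hours. Walls will be loosened at room temperature with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol for 60–90 minutes, timed to admit the probe while preserving scars. Cells will receive red Annexin V for 20 minutes and then Calcofluor white. Both channels will be recorded through the full cell depth.

**Classification.** Patches on chitin rings will be excluded as scars. Patches on chitin spots will be retained, since chitin also builds up at wounds. Overlap with Calcofluor alone is never grounds for exclusion. Lysed and uniformly labeled cells will form a separate category.

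**Primary outcome.** We will compare 100 × (cells with one or more patches outside scars) / (all cells scored) between paired cultures.

**Validation.** Support for scar labeling is narrow and comes from enzyme-treated cells, so its frequency will be measured in this lager strain. Control patches should fall mainly on rings, and detergent-induced patches on spots.

**Permeability.** Dye alone may miss most wounds, which appear to close rapidly when calcium is available. Undigested cells will spend 15 minutes in DAPI medium containing no additive, detergent, 20 mM EGTA, or both. Strong uptake confined to the combination will support wounding and resealing. If a tagged strain is available, local Pkc1-GFP recruitment to the cortex will provide further evidence.

**Reporting.** Results will describe phosphatidylserine exposure outside scars, which is not a cumulative injury count. Because EGTA may sensitize cells, uptake in its presence will not be quoted as the wounding rate in tanks.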